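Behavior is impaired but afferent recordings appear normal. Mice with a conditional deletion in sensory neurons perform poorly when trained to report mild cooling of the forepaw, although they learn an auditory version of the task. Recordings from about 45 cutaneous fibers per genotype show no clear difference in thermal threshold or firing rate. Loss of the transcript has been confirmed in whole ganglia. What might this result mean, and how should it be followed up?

The likeliest explanation is that the recordings missed the fibers that matter. Mild cooling depends on a small, largely TRPM8-expressing population, so 45 mixed fibers may include only a handful. A mechanical search misses pure thermoreceptors and can miss sparse, strong cold responders even when they are mechanosensitive. Silent or absent fibers also go unrecorded, leaving survivors that look normal.

The best first experiment is to record forepaw afferents blind to genotype, keeping a mechanical or electrical sample for the proportion responding and adding a separate cold search in both genotypes. Hold the bath at 33 to 35°C, since cooler skin may obscure the most sensitive fibers, and pass a small ice cube just above the dermis. Ice favors strong responders, so report these separately as positive filaments per filament tested, aiming for at least 100 filaments per genotype. Then test both samples with the task's own baseline, amplitude and ramp rate. Steps of 1, 2, 5 and 10°C make a useful series. Compare firing, response latency and the silencing of warm-sensitive fibers, treating the mouse as the replicate.

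The next possibility is that spikes start normally but are poorly transmitted in the spinal cord, which skin recordings cannot detect. This becomes the favorite if the gene has a synaptic or axonal role. Cooling-evoked Fos in the cervical dorsal horn is an accessible screen, although dorsal horn recording is more sensitive to mild stimuli. If responses are reduced despite normal input, dorsal root stimulation in slices and labeling of central terminals can separate faulty release from faulty wiring.

The deletion may also be in the wrong cells. Transcript loss in whole ganglia can conceal a spared minority, and some sensory Cre lines recombine in the brain. In situ hybridization for the gene alongside Trpm8 checks for sparing and cell loss, and is cheap enough to run immediately. A reporter cross reveals central recombination, while deletion in adults tests for a developmental effect.

Finally, auditory learning argues against a general learning problem, but that task may simply be easier. A full cooling psychometric curve, a forepaw touch task of matched difficulty and an untrained temperature preference test would establish specificity. Measure paw temperature too, since colder skin changes the effective stimulus and a bath would hide that difference.

For now, the data show no detectable change in the sampled fibers, which leaves a peripheral defect open.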